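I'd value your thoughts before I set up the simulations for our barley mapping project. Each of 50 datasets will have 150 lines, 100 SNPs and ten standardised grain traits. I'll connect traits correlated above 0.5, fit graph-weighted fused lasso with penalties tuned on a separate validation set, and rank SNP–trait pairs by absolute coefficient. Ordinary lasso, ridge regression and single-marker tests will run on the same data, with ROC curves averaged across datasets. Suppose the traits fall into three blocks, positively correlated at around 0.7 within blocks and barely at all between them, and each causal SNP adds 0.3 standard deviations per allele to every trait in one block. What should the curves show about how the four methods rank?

My first expectation is that graph-weighted fused lasso comes out on top. Correlations of 0.7 against a threshold of 0.5 should recover your three blocks almost perfectly with 150 lines, so the method can pool evidence across exactly the traits that share causal SNPs.

What could undo that? Fusion pulls a SNP's coefficients towards a common value, which could cost power if it affected only one trait in a block, or had very different effects across them. But you're giving every trait in the block the same 0.3 standard deviations, so the common value is the true one. Correlated noise will limit how much pooling gains, though validation can tune the penalty accordingly.

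So the expected ranking holds. Fused lasso should have the highest average ROC curve, with its advantage most useful at low false-positive rates. Ordinary lasso will probably come next if causal SNPs are few, since it exploits sparsity. Ridge and single-marker tests should trail, with their order depending on linkage disequilibrium and the number of causal SNPs.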